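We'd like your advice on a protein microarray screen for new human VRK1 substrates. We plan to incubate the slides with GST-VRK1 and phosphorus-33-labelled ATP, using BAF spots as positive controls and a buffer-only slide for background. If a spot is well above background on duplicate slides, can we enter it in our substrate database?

Treat it as a hit for the fusion preparation. In radiolabelling reactions, VRK1 detectably labels free histone H3 with GST attached but not after its removal, whereas BAF labelling is unchanged. Your array hits may or may not behave that way, and neither BAF spots nor duplicates can tell you.

Probe parallel slides with equimolar GST-VRK1 and FLAG-tagged VRK1, and compare BAF and candidate spots below saturation. Where BAF matches, mark fusion-only spots as dependent on the GST preparation. Deposit as VRK1 substrates those that the FLAG-tagged enzyme also labels.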